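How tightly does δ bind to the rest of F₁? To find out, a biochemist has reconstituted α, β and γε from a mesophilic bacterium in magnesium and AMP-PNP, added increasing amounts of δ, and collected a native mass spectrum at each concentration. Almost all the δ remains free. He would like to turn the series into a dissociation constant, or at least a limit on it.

Most people would fit a binding curve, taking the receptor concentration from the γε supplied. That assumes complete assembly.

Pairs of αβ accumulate on γε, giving masses M(n) = M(γε) + n[M(α) + M(β)]. Since δ appears to bind only the n = 3 ring, R, it follows that [Rδ] = [R]total × [δ]free/(Kd + [δ]free). Without rings, binding vanishes whatever Kd is. AMP-PNP can cause this by ending the series at n = 2, although ADP and ATPγS permit the sensitive third addition.

Therefore, establish n before fitting. Combine α, β and γε at 3:3:1 with 2 mM MgCl₂ and, separately, 2 mM ATP, ADP, ATPγS, AMP-PNP or no nucleotide. After an hour at 4 °C, measure gently without diluting out the ligands. Judge each highest mass against a ring-containing ATP control recorded identically, and check absences chromatographically. Repeat the titration where rings form, using an estimate of their actual concentration.

Not every laboratory finds this nucleotide dependence, so verify it before rejecting the original series.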